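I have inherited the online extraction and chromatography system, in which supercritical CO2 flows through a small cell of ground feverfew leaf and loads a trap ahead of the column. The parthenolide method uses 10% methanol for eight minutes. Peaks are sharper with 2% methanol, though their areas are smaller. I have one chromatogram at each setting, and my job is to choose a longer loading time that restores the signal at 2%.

Two chromatograms cannot give me that time unless I assume both fluids eventually remove the same amount. At 2%, extraction might level off well short. It might also carry on and almost close the gap. Reports go both ways, so I need to see what feverfew does.

I'll program successive two-minute extractions of one cell, analyzing each, out to at least sixteen minutes, then repeat with fresh leaf at the other methanol level. My calibration must cover the small late peaks.

Next I'll sum the amounts per gram of leaf, keeping absolute units, and fit Y = A × (1 − exp(−kF)), where F is flow × time / leaf mass. The essential thing is that each setting gets its own plateau A, as well as its own rate constant k.

My forecast is the eight-minute ratio of weak to strong yield, times the factor by which the 2% curve grows afterward. If that curve is already flat, the factor for doubling is only around 1.1, and I should keep more methanol. If it climbs, I'll use the measured factor. A final pass at 10% through the weakly extracted cell will show whether parthenolide stayed behind.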